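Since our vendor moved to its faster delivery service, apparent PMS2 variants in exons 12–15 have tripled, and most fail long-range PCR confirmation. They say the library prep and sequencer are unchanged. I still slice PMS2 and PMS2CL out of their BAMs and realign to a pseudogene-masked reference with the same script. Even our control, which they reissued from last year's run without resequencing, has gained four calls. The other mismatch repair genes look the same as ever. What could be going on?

The vendor has almost certainly changed its data processing, since your control gained calls without being resequenced. Your slice depends on where their aligner put the reads, so the same script can receive different input, and realigning the slice can't undo that selection.

1. A new aligner or reference is likeliest. Faster services often use accelerated pipelines with different masking, alt or decoy handling, and even one sold as equivalent to BWA-MEM needs checking. That can bring in reads from other PMS2 pseudogenes or send true reads outside your windows, shifting allele fractions. Align the complete FASTQs to the whole genome yourself before slicing, matching the old aligner, version, options and reference, and keep that pipeline fixed.
2. Read processing may have changed. Different trimming, duplicate handling or base qualities carry through realignment, and can push borderline PMS2CL variants over your threshold. Starting from raw FASTQs fixes this too.

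Compare the @PG and @SQ headers of the old and reissued control BAMs, then the read names in the two slices. Different reads point to placement or filtering, so trace those supporting the four new calls back to the old BAM. Identical reads with altered lengths, flags or qualities point to processing.

Confirm that the control returns to its old calls from FASTQ and that a few PCR-confirmed variants are still found, then rerun everything delivered since the switch, including negatives, as true variants may have been lost. If you can't get FASTQs, name-collate and convert the whole BAMs or request the old pipeline. Keep the long-range PCR, because masking can't tell you which gene carries a variant.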